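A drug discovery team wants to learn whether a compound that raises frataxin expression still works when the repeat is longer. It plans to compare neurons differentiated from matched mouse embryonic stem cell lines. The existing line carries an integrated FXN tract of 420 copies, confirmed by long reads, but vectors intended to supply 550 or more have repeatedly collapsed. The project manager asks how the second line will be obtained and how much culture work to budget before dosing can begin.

The dosing experiment depends on recovering a rare longer clone, and that depends chiefly on using wild-type Cas9. A nickase protects flanking DNA and can expand C9orf72 repeats, but a whole screen based on it may return no FXN expansions. One adjacent double-strand break leaves about nine in ten FXN tracts unchanged and lengthens a few percent by roughly 100 to 250 copies. Fear of collapsing the tract is therefore a poor reason to avoid cutting.

1. Design a guide that cuts unique sequence about 15 bp from the repeat. Downstream cutting can work at FXN, but try each side separately if possible.
2. Combine 120 pmol of wild-type Cas9 protein with 230 pmol of guide RNA, then electroporate the complex into two million cells. Omit donor DNA and drug selection. Subclone untreated cells to reveal spontaneous changes.
3. Seed onto feeders, transfer to gelatin two days later, and pick colonies ten days after electroporation.
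4. Budget for 200 to 300 colonies. At expansion frequency p, a 95% chance of at least one success requires ln(0.05)/ln(1−p) colonies, which is about 100 at 3% and 300 at 1%.
5. Amplify across the repeat alongside parental DNA. Do not count failed reactions as expansions, since a primer site may have been lost.
6. Establish each candidate's length, repeat purity and mosaicism by long-read sequencing.
7. Sequence both flanks, expecting small indels at the cut. If another round is needed to reach 550 copies, first check that the guide site survives.

Include cut but unexpanded siblings in the dosing experiment, so that an effect of the indel is not mistaken for an effect of length.

The expected yield rests on little evidence, and findings elsewhere are mixed. Estimate p from the first plate and revise the budget before scheduling differentiation.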